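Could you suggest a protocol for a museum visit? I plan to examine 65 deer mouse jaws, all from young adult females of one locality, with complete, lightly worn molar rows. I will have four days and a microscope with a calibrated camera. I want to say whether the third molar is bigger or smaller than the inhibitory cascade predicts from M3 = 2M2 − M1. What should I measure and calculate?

The usual concern with museum material is a mixed sample, but yours is restricted to one sex, age class and locality. I would think harder about turning "bigger" into a number, since there are several fair ways to do it. Once you commit to one, every replicate inherits that commitment, and their agreement says nothing about the alternatives.

Psychologists meet this with certain attention scores. The two halves of a session agree well, yet people score differently a week later, probably because both halves reflected the same passing state.

Your equivalent of the single session would be a single crown dimension. It could give a tight interval and persuade you that the tooth is oversized, when it is merely long and slender.

In fact, the same third molars can exceed the prediction in length and fall below it in area. The evidence comes from one species, so I can't forecast your directions, and neither measure has been shown to be superior.

Record maximum mesiodistal length and buccolingual width on every tooth, with replicates, and take their product as area. Using identical jaws, compute D = (M3 − 2M2 + M1)/M1 once from lengths and once from areas. Bootstrap the animals to get a 95% interval for each mean. State a direction for each measure, dropping the qualifier only if both intervals fall on the same side of zero.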